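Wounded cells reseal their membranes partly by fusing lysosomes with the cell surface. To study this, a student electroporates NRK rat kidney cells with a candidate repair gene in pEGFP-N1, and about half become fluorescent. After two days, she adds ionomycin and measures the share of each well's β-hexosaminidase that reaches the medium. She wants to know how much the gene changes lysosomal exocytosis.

The nonfluorescent half also releases enzyme. If a fraction p releases R + Δ and the remainder releases R, with similar enzyme content, the well reads R + pΔ. Subtracting the control therefore recovers only pΔ. Enriching to fraction q multiplies this by q/p.

The plasmid confers G418 resistance. In RBL-2H3 cells, 0.6 mg/ml from 24 to 48 hours can turn 0.5 into nearly 0.9. That speed is unestablished for NRK, so titrate over this window and measure q by cytometry. Then select construct and vector cultures identically, wash, and assay equal viable numbers.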